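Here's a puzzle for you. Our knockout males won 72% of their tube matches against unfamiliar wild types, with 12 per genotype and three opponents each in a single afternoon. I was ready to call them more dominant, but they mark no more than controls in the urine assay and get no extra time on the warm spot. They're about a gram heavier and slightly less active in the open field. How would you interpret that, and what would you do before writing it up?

I'd call this a tube test phenotype, with no good evidence yet for dominance. A mouse can win simply by being slow to back out, which fits the lower activity and the two negative assays.

1. Check for passive wins first. Score videos blind for pushes, resistance, retreats and stillness, filming a repeat if necessary. Dominant winners tend to push and advance, whereas passive ones wait until the opponent leaves. If yours wait, test solo backing out of the tube and rotarod performance.
2. Check the statistics. Your 36 bouts reuse the same mice, and winning or losing carries over within an afternoon. Fit a Bradley-Terry or mixed model accounting for both contestants, and see whether the advantage appears in first bouts or depends on a few animals.
3. Add weight difference to that model. One gram is unlikely to explain much, particularly if knockouts also won when lighter.
4. For a direct dominance test, house two knockouts with two wild types, ideally littermates, in about eight cages for at least two weeks. Test daily until ranks hold for four days, then repeat marking and the warm spot within those groups.

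If knockouts push actively and rank higher across assays, you can claim dominance. Otherwise, report increased tube wins against strangers, provided that survives reanalysis, alongside both negative results and the activity difference.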